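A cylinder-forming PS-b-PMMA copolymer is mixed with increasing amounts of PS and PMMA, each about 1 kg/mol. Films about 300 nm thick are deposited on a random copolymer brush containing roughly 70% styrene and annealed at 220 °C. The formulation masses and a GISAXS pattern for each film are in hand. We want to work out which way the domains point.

Begin with what touches the substrate. For neat copolymer, about 70% styrene stands cylinders upright, while lamellae need 55–60%. Short homopolymers, however, carry many chain ends, which favor a hard wall. They probably collect at the brush, so the neat rules can give the opposite of the true orientation.

1. Derive the composition. A unit mass of blend contains h of homopolymer with PS fraction s, and 1 − h of copolymer with PS fraction f. Total PS is therefore (1 − h)f + hs. For a copolymer near 67 kg/mol, expect lamellae below a boundary of 0.46–0.60, depending on s.

2. Establish whether order is likely. Below h ≈ 0.2, expect poorly ordered, random cylinders. Order is best near 0.5–0.6, with disorder beginning between about 0.5 for PMMA alone and 0.7 for PS-rich additions.

3. Compare what each orientation excludes. Horizontal cylinders keep PMMA from the wall but compensate by covering the PS-rich brush with PS matrix and homopolymer. Horizontal lamellae would exclude much more PMMA homopolymer, whereas vertical lamellae admit both species. Hence predict horizontal cylinders and mostly vertical lamellae, even through 300 nm.

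4. Derive the scattering. Track the primary peak q* from low loading. A horizontal hexagonal lattice has first-order reflections 30° above the film plane, giving an in-plane position of q* cos 30° = (√3/2)q*. Mistaking that for q* inflates the period by about 15%. Vertical lamellae repeat laterally, giving in-plane peaks at integer multiples of q* without a ring. Random domains produce a ring, and horizontal lamellae can hide behind the beamstop.

5. Confirm the depth of the structure with cross-sectional microscopy, since a hexagonal top view can also come from spheres.

Substrate enrichment is inferred, and support covers one copolymer, brush and thickness. For longer homopolymers, strongly confined films or other brushes, measure the actual blend.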